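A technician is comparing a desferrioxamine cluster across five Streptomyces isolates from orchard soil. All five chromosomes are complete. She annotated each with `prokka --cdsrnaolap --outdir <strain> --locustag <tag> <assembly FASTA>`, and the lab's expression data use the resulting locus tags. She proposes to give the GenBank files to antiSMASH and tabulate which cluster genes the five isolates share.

**1. What should she run?**

She should run antiSMASH on the five GenBank files, just as she proposes:

`antismash --taxon bacteria --genefinding-tool none --cb-knownclusters --output-dir <results> <GenBank file>`

Prokka input can create false absences when it was generated under the default rule, which throws out coding sequences overlapping predicted RNAs. Under that rule, even a poor antisense tRNA can displace an enzyme gene, and the remedy is to let antiSMASH call genes on unannotated DNA. Her command includes `--cdsrnaolap`, which allows those overlaps, and she used it for every genome being compared. That cause of missing genes is therefore absent. Using her annotations also keeps the link to the expression data.

**2. How should she turn the output into a table?**

She should first locate the desferrioxamine region in each result, using the KnownClusterBlast match to confirm its identity and supply curated gene names. Next, she should group equivalent genes by protein similarity and their order along the chromosome. Each group becomes a row and each isolate a column, with the existing locus tags in the cells. There is no second set of gene calls to reconcile. She should also look just beyond each reported region, since antiSMASH boundaries are approximate.

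**3. How should she interpret an empty cell?**

She should make the ordinary check for any claimed absence, searching the genome with tblastn and inspecting the stretch between the expected neighbours. An intact matching frame at that position counts as present, while one broken by a frameshift, premature stop or insertion counts as disrupted. If the sequence is continuous and no counterpart is found, she can report the gene as absent. With complete chromosomes, she should have no entries left unresolved by contig ends. The finished table describes gene content, and showing that the enzymes work would take separate experiments.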